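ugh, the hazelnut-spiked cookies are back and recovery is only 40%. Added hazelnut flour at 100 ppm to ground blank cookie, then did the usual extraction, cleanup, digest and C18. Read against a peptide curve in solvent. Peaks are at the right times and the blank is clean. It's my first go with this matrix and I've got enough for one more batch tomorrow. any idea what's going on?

My first bet is ion suppression, since a solvent curve can't correct for cookie matrix. Poor extraction or cleanup losses come next, then incomplete digestion. Baking isn't the cause, because you spiked afterwards.

Check the calculation tonight, though. If you expected 100 ppm of flour but calculated hazelnut protein, or borrowed a conversion factor, that alone could explain the gap.

Tomorrow, run these in duplicate at equivalent hazelnut levels:

- Add peptide standards to finished blank digest and to solvent. A lower matrix response means suppression, so use a matrix curve or heavy peptides.
- Process the flour without cookie. If it also reads around 40%, the method or conversion factor is responsible.
- Spike blank cookie with flour before extraction, and blank extract with hazelnut extract both before and after cleanup. The step across which recovery drops is your loss. If all are low beyond what suppression explains, suspect digestion or C18 overload, and use more trypsin or load less.
- Defat a spiked portion twice with hexane before extraction, so you test a likely fix in the same batch.

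If any digest remains, inject a fivefold dilution first, since a higher corrected result points to suppression without using any cookie. Should recovery stay low but consistent, calibrate with flour spiked into blank cookie and taken through the whole prep, and reserve some blank for that.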